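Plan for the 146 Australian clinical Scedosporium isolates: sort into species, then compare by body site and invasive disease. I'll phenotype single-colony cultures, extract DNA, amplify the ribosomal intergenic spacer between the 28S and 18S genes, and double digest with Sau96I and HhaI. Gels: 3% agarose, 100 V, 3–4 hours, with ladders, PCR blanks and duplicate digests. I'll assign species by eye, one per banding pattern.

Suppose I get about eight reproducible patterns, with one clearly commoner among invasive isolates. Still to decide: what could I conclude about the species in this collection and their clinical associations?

Assigning one species per pattern requires a marker that differs between species while staying nearly constant within each. The region from 28S to the next 18S gene is the intergenic spacer, or IGS, which is among the most variable parts of the ribosomal repeat. It accumulates substitutions, indels and repeat-number changes, which is why it is used to distinguish fungal strains. The usual species marker is the internal transcribed spacer, or ITS, which runs from 18S through 5.8S to 28S.

A single altered restriction site or a visible length change is enough to create a new pattern, and such variation is likely among 146 isolates. An Australian clinical collection should be dominated by about three or four species: S. apiospermum, S. boydii, S. aurantiacum and S. prolificans, now Lomentospora prolificans. Eight patterns therefore probably include several variants of the same species. Partial digestion could also add patterns, but is less likely given their reproducibility. Duplicate digests cannot establish taxonomic rank, and phenotyping will separate L. prolificans much more reliably than the others.

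The supported conclusion is that the collection contains about eight IGS restriction types, probably representing fewer species, with one type overrepresented in invasive disease. That type might be a whole species, plausibly L. prolificans, or just one lineage within it. Naming each pattern as a species would inflate diversity and fragment the clinical comparisons. Several representatives of every pattern should be sequenced at ITS and β-tubulin, patterns merged or split accordingly, and the associations with body site and invasion then recalculated.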